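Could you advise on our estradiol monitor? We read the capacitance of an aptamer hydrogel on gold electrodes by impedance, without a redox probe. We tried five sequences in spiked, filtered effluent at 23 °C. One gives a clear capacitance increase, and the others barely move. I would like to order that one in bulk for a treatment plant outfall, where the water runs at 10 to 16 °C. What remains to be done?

Hold the order until you have tested all five in cold effluent. Estradiol is essentially uncharged there, and your capacitance follows the DNA layer's shape, rising when binding compacts it and falling when binding extends it. Cooling changes the fold that the aptamer starts from. Your favorite could therefore bind invisibly or respond backward at the outfall, and a new blank would reveal neither.

1. Titrate every sequence at 10, 13, 16, 20 and 23 °C. Stabilize first, then increase the dose about every 15 minutes, with three replicates and a nonbinding strand. Compare response sizes on the same electrode.
2. Fit each signed capacitance change as S = Smax·c/(K + c), with concentration c, plateau Smax and half-saturation constant K.
3. Buy a sequence whose response stays reproducible and keeps one direction throughout 10 to 16 °C. Either direction works.
4. Log the water temperature and calculate c = K·S/(Smax − S) below saturation, using the matching fit.

Evidence for such reversals comes from cortisol aptamers in saline, so only these titrations can tell you how yours behave.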